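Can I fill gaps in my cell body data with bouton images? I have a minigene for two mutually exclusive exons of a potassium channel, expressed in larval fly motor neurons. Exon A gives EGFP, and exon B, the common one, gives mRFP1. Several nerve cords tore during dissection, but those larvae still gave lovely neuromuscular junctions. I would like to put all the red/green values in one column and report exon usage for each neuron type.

Best answer: A neuron can show different reporter ratios in different places, even though splicing is nuclear and the fluorophores diffuse freely. Expect your boutons to favor B more strongly than your cell bodies. Pooling would make a neuron type with more torn cords look richer in B, so keep two columns and compare types within each.

Next, build the reporter with its colors exchanged, and image both compartments in both lines at fixed settings. Call your present red/green ratio R1 and the new line's green/red ratio R2. For each compartment, sqrt(R1 × R2) is the molar B:A reporter ratio. Red's relative detection efficiency is sqrt(R1/R2), which should be similar across neuron types.

In intact larvae, calculate D = log2[(bouton B/A)/(soma B/A)], with one value per animal for each neuron type. If D has the same sign in both lines, the shift follows the exon. If the sign flips, it follows the color.

The evidence for this shift comes from just one gene, so test yours two-sided. There is no established factor for converting boutons into somata, and native exon percentages need endogenous RNA measurements.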